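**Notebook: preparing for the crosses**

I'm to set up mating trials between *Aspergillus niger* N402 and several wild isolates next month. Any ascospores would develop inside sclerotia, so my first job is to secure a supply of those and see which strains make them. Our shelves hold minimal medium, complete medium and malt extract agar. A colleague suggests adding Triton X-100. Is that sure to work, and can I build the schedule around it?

For getting sclerotia from N402, yes, provided I choose the right base. Six days on plain malt extract agar won't supply them, and bench experience says Triton fails in minimal and complete media. Most wild strains respond to some degree too. Induced sclerotia can lack asci and ascospores, so fertility remains something my crosses must test.

I'll pour malt extract agar with 10 mL Triton X-100 per litre, spread about 25–100 conidia per plate, and incubate at 30°C with N402 beside the isolates. I'll inspect on days 6 and 14, then take the responders forward.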